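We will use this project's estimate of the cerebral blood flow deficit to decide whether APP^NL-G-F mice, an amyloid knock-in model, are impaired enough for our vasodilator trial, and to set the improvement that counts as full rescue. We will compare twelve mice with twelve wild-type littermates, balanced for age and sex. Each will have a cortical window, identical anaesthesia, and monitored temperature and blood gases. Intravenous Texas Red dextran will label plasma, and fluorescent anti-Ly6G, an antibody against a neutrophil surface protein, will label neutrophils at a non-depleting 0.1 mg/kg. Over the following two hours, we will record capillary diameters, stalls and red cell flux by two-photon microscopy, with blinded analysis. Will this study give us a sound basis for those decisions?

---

The deficit has to represent an untreated mouse, so I need to consider whether anything given during imaging changes flow. Anaesthesia and surgery both can, and amyloid-laden vessels may respond somewhat differently. Still, identical handling and monitored blood gases remove the large differences, leaving a comparison suitable for a trial run under the same conditions. Dextran adds a little volume and viscosity, but tracer amounts should affect both groups slightly and similarly.

The antibody needs more thought, because neutrophils can remain in circulation while behaving differently. A 25 g mouse receives 2.5 micrograms, which at 150 kDa is about ten trillion molecules. With a few million circulating neutrophils, that is millions of antibodies per cell. In roughly a millilitre of plasma, the starting concentration is about 17 nanomolar, enough for substantial occupancy even after marrow takes its share. Binding Ly6G can interfere with neutrophil adhesion, and at higher doses this antibody releases capillary stalls and raises cerebral flow within minutes in amyloid mice. Two hours leaves ample time for a partial effect.

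Would releasing a few cells matter? Each plugged capillary also slows connected branches, so stalls in a percent or two of segments can cost disproportionate flow. Wild-type mice have fewer plugs to release, so giving both groups the antibody would not cancel the effect. If a true 20 percent deficit shrank to 12, the model might be rejected, or a drug restoring only three fifths of the loss might count as full rescue. Blinding and twelve mice per group cannot remove that bias.

As written, I would not rest either decision on this study. I am confident that the label could shrink the deficit, though unsure how much at this dose, and results on this effect differ between labs. Record diameters, stalls and flux with dextran alone first, since stalled cells show as stationary shadows, and base both decisions on those measurements. Then give anti-Ly6G at the end of the session, solely to help identify the cells in remaining stalls.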